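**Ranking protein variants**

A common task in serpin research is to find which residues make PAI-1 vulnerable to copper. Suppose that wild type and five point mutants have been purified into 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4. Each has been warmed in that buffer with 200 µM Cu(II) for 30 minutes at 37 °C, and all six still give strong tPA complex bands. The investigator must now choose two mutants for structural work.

Repeat the challenge at 100 mM ammonium sulfate before choosing any mutant. At 250 mM, the salt protects even wild type, which leaves little loss for a mutation to prevent. Halving activity in 30 minutes takes over 1000 µM copper there, against roughly 150 µM at the lower concentration.

Store the proteins cold in their original buffer. At the last moment, add two volumes of 10 µM protein to three volumes of 17 mM MOPS carrying the copper, with the pH already corrected. This gives 4 µM protein, 50 mM MOPS and 100 mM salt. First titrate wild type with zero and 5–1000 µM copper in both buffers, since the quoted midpoints are only approximate and recovery of sensitivity after dilution needs checking.

At a dose that clearly inactivates wild type, follow each variant over time at 37 °C, with and without copper. Fit the tPA complex intensity to A = A₀exp(−kt), giving a half-life of 0.693/k. Compare the copper-induced rate increase, k − k₀, where k₀ is the copper-free rate. This separates copper resistance from altered baseline stability.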